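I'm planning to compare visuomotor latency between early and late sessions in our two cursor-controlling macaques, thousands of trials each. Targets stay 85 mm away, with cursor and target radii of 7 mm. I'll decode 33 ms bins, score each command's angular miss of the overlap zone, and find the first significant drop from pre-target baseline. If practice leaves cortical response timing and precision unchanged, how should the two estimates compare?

The early and late estimates should be about the same in each monkey, either in the same 33 ms bin or perhaps one apart through sampling noise.

I do wonder about scoring from the edge of the overlap zone, because that forgives more error as the cursor gets closer. The radii sum to 14 mm, so at 85 mm the allowance is arcsin(14/85), about 9.5° either side. To create a practice effect, it would have to differ between early and late sessions around the time the error first falls. But the starting distance and radii are fixed, and that first drop comes before the cursor has made much progress towards the target. Even 10 mm of approach would only widen the allowance to about 10.8°, which is tiny against baseline misses averaging roughly 80° for undirected commands. The large widening happens near the target, well after the onset you are measuring.

With unchanged timing and precision, both error curves should leave baseline together, and thousands of trials in each set should make that departure easy to locate.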